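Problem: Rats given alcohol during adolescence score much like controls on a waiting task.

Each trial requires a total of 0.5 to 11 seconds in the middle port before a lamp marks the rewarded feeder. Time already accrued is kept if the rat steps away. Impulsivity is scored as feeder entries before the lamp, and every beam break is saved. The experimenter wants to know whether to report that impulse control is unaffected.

Because accrued time is kept, a rat can start toward a feeder, stop and return without being scored. Such incomplete responses outnumber completed ones severalfold and may carry a group difference.

Extract all pre-lamp exits followed by prompt reentry with no feeder visit. Set flicker and disengagement cutoffs blind to treatment. Express these events per trial, and test them alongside early feeder entries for effects of group, hold length and their interaction, since differences may emerge mainly at long holds. Until then, report only that completed premature responses did not detectably differ.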